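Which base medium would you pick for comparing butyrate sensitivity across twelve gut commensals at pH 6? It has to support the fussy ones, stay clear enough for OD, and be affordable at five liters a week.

I'd use BHI supplemented with 5 g/L yeast extract, 0.5 g/L cysteine, 5 mg/L hemin and 1 mg/L vitamin K1. It's clear, reasonably cheap and supports most commensals. For fussy Firmicutes, add 1 g/L each of cellobiose and maltose, plus 30 mM acetate, keeping the recipe identical across strains.

Buffer with MES, filter sterilize to limit browning, and check the pH after overnight equilibration in the chamber, since CO2 lowers it. Adjust your butyrate stock to pH 6 and include separate sodium-matched NaCl controls.

Modified GAM is more convenient if you can afford it, while YCFA with acetate as its only fatty acid is better for panels rich in Faecalibacterium and Roseburia.

Pilot all twelve at pH 6 and 6.8 before buying in bulk, because some Bacteroides struggle with acidity alone. At pH 6, try 0, 10 and 50 mM MES with and without butyrate, since strong phosphate can exaggerate acid inhibition while harmless alone, and MES might too. Use the weakest that holds pH within 0.3 units.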